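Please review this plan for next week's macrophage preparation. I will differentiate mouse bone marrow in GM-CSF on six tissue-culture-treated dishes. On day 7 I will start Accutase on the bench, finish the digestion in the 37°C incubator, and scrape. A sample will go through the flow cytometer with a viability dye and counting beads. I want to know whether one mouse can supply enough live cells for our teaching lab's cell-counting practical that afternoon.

A live-cell count reflects how many cells come off the plastic and how many survive the process. GM-CSF macrophages adhere tightly to treated dishes, and warm Accutase followed by scraping recovers them alive better than cold EDTA or PBS does. The heavy scraping needed with EDTA leaves only about 70% viable.

Warm digestion becomes a concern when someone quantifies CD11b brightness. Five minutes at room temperature plus 10 minutes at 37°C moves that signal somewhat away from its value after EDTA. For such work, you would give Accutase 10 minutes on the bench, scrape gently, and check every quantified marker against an EDTA dish, because F4/80 differs moderately even then.

Your tube contains only a viability dye and beads, and the class needs only living cells to count. A change in CD11b staining, whatever its cause, cannot enter either result. Dropping the incubator step would gain you nothing and might cost you cells.

Go ahead with the warm digestion and scraping, and use the live count to decide how many mice you need.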